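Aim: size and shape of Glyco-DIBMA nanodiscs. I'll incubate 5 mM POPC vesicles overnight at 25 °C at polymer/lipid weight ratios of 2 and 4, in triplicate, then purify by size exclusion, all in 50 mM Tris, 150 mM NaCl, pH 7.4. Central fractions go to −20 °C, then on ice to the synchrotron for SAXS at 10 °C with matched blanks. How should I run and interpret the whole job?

POPC at 5 mM is about 3.8 mg/mL, so the two ratios need about 7.6 and 15.2 mg/mL polymer. Both should give discs, with smaller ones at the higher ratio. POPC melts near −2 °C and will be fluid during both incubation and measurement.

The step to think about is freezing without cryoprotectant. Ice concentrates salt and particles, and it would matter if this caused lasting fusion. However, these discs have no aqueous interior to rupture and no protein to unfold, and their charged, sugar-bearing rims oppose aggregation. Tris becomes more alkaline on cooling, away from the acidic conditions that precipitate maleic acid polymers. One freeze and thaw is unlikely to change the answer, so the storage plan can stand.

Preparation: Run all six samples through size exclusion identically, record the traces, and keep the central fractions apart from the void and free polymer. Save column buffer for blanks. Aim for a few mg/mL, and freeze single-use aliquots.

Measurement: Thaw, mix, spin briefly and equilibrate at 10 °C. Cover roughly q = 0.005–0.5 Å⁻¹, bracket samples with blanks, and discard frames showing radiation damage. Include two dilutions to identify interparticle effects.

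Analysis: Obtain the radius of gyration from the Guinier region and the maximum dimension from the pair distribution. Expect a broad bilayer maximum near 0.1–0.15 Å⁻¹. Lipid tails are less electron-dense than buffer, while headgroups and polymer are more so, which rules out a uniform-body model. Fit a core–shell bicelle with a distribution of radii, adding ellipticity only if the data require it.

Report diameter, thickness and rim width, with their spread across the three preparations, as properties of the central fractions at 10 °C. The expected result is flat discs roughly 4–5 nm thick and of the order of 10–20 nm across, smaller at ratio 4 than at ratio 2.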